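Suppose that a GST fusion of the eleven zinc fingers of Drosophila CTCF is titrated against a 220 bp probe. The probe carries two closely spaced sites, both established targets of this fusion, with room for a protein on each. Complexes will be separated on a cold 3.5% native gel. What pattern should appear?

The experiment leaves out part of the natural binding system, and an interaction that relies on the omitted part can go unseen. Certain small antibody fragments, for example, bind a receptor on cells only when a drug is also present, so drug-free screens overlook them. With fly CTCF, the fingers alone miss some genuine sites, possibly through lost contacts or poorer folding, which is why untested candidates require full-length GST-CTCF.

For that to matter here, one of the sites would have to need more than the fingers. Both are already known to bind this very fusion, so it is a suitable reagent. Run the titration as planned, expecting one shifted band for single occupancy and, as protein increases, a slower band for double occupancy.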